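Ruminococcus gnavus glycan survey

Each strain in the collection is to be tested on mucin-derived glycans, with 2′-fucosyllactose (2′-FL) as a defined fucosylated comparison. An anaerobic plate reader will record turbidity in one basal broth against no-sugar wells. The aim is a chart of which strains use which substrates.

1. Repeat negatives in another medium, including a known user. Clostridium perfringens consumes 2′-FL in yeast-Casitone despite appearing negative in Reinforced Clostridial Medium. For R. gnavus, such masking is only a possibility.

2. Measure residual glycan against uninoculated medium, since turbidity cannot show substrate loss.

3. For persistent 2′-FL negatives with intact GH95 fucosidase genes, check both enzyme secretion signals and fucosyllactose transporters. Pursue additional media mainly where either could bring enzyme and sugar together.

4. Chart "use not detected" only when both media agree and the known user consumed the substrate.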